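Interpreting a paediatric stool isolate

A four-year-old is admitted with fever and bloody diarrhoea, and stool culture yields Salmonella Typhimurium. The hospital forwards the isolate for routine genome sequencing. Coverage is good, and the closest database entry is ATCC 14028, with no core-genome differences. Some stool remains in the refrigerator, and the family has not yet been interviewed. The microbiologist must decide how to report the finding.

The matching strain is a common laboratory control whose descendants also circulate in animals, food and water. Many have core genomes identical to laboratory stocks, so zero differences establishes neither contamination nor laboratory exposure. Dismissing the culture could erase a real case.

Report a lineage found in both stocks and real infections, with the source unresolved. The child remains a provisional case unless independent evidence shows contamination.

Ask both laboratories which controls they used and when. Absence of the strain makes contamination unlikely, whereas simultaneous manual handling makes it more plausible. Have fresh stool tested independently, or reculture what remains. Resequencing the isolate would simply reproduce any earlier error.

Inspect the assembly after excluding stray DNA and sequencing controls. Engineered markers indicate laboratory origin, and new natural plasmids or prophages favour outside circulation, but most genomes carry neither.

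Interview the family about food, animals and household links to laboratories, practical classes or biological waste. Verify the origins of related genomes, and connect other patients only where the epidemiology agrees.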